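Whenever you remove fat from a lipid extract by hexane/methanol partition and want to measure ceramides, watch the water in the methanol. In mouse pancreas extract partitioned once with two volumes of hexane per volume of methanol, ceramide signal in the methanol layer falls as water rises. Compared with anhydrous methanol, expect to lose about a quarter at 2% water and more than half at 5%. Ceramides abundant enough to follow behave alike, with no evident chain-length trend. If you use 95% methanol and assume that ceramides follow the phospholipids, you sacrifice much of their signal while the phospholipids look fine.

The signal falls because of the added water. One possible explanation is that water reduces the hexane dissolved in the methanol, making it a poorer solvent for weakly polar lipids. Alternatively, water may act directly by making the methanol more polar. The advice is the same either way.

Partition dried extract from about 3 mg of tissue once between 2 mL of hexane and 1 mL of methanol containing 2% (v/v) water. Vortex three times for 30 seconds each and centrifuge at 5,000 rpm for five minutes. This keeps more ceramide than 5% water, but less than anhydrous methanol. Triglycerides and cholesteryl esters go mostly into hexane even without water. Their spiked standards carry over noticeably into anhydrous methanol, however, and 2% water is enough to curb that. For fat-rich extracts, check the triglyceride left in the methanol, and if too much remains, first try larger solvent volumes or repeated partitions.

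To check your own samples, add a deuterated ceramide standard before extraction, and partition aliquots of one extract at 0% water and at your intended level. Measure ceramide, its standard and triglyceride in both layers. If ceramide signal falls in methanol and rises in hexane, you are losing it to the partition. If it falls with no gain in hexane, look for handling loss or ion suppression. If it holds steady, the water costs no extra ceramide. Trust the standard to correct for the loss only if the ceramide-to-standard ratio stays constant.

These losses are relative signals, not absolute recoveries. Don't assume that they carry over to plasma, other tissues, other solvent ratios or repeated partitions, and check first for short-chain or extra-hydroxylated ceramides.

In this pancreas partition, methanol with up to 5% water remains fine for hexosylceramides and the major phospholipids, which stay mostly in that layer. But when you measure ceramides in the methanol layer, start at 2% water and use the least that clears enough fat.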